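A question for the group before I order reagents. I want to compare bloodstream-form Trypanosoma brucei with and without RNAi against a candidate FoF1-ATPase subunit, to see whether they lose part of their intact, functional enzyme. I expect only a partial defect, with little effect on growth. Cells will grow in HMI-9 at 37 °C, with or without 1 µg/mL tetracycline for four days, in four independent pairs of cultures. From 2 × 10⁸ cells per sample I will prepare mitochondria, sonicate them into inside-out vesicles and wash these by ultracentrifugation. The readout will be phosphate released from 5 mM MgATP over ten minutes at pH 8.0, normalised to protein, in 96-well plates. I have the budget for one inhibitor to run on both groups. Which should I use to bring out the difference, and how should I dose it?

I need the inhibitor to distinguish intact enzyme from everything else that releases phosphate. Azide would identify F1 activity, but knocking down a subunit can leave catalytically active F1 that is no longer properly coupled to Fo. The induced sample could then contain more of that material than its control, and azide would count it as normal enzyme. Washing should remove soluble F1, but I cannot count on it removing partial assemblies still attached to the membrane. Oligomycin acts through Fo and stops hydrolysis only when the two sectors are coupled, which is the property I want.

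Would a low dose bring out a partial defect better? It might in a growth assay, where cells with less spare capacity succumb first. Here I am measuring hydrolysis directly, so partial inhibition would just shrink the signal and make it depend on the ratio of drug to enzyme and lipid. I want saturation.

Could the paired preparations differ in some other misleading way? With little growth defect expected, I have no strong reason to anticipate different mitochondrial purity. Tetracycline is present in only one group, but 1 µg/mL is a routine induction dose in these cells, and free drug will be washed away. Unrelated ATPases cancel when I subtract the inhibited rate within each preparation. They would distort percentage inhibition, though, so I should compare absolute rates.

I am confident in ordering oligomycin and giving both groups the same saturating dose. I would start at an assumed 10 µg/mL, preincubated for ten minutes with equal vesicle protein, against solvent-matched wells. A short titration on induced and uninduced vesicles should first confirm that this dose lies on the plateau for both. I would then compare oligomycin-sensitive phosphate release per minute per milligram across the four pairs.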